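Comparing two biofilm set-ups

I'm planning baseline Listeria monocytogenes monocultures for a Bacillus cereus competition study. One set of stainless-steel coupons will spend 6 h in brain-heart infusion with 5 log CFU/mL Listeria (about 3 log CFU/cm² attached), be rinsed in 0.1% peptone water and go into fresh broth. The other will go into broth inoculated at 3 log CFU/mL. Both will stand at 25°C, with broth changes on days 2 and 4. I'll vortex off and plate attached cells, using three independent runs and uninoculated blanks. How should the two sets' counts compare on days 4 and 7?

Let's start with what we count: living cells that stay on the steel and then come off with vortexing. Carried-over broth could add to that, because it will hold roughly 9 log CFU/mL, so even a microlitre contributes about 6 log CFU. We should rinse both sets identically before vortexing, which keeps that contribution modest and shared.

Could pre-attachment and the initial rinse leave a lasting difference? If they had no effect, we would see both sets reach the same plateau, so let's ask what would prevent that. The pre-attached cells get a head start on the surface, but they also shed daughters into the fresh broth. In the other set, suspended cells multiply and settle on the steel. With a doubling time of roughly an hour or a little more at 25°C, both broths should be saturated within one to two days. From then on, both coupons face the same dense culture and feeding schedule. A brief peptone rinse is harmless, and any physiological memory would have to survive many generations to matter.

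We should therefore expect similar counts on both days, probably within about half a log, at roughly 6 to 8 log CFU/cm². Day 7 may be level or somewhat lower in both after three days without feeding. Either set-up gives a reasonable monoculture baseline.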